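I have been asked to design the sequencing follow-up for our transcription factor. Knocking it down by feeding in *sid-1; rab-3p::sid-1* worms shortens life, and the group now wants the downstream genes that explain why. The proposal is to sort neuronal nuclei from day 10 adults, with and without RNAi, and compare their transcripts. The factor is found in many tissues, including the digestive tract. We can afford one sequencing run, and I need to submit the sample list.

Survival curves like ours arise from silencing in whichever cells make SID-1 at any point during the assay. With *rab-3*, those can include intestinal cells from around adult day 5 onward. If the factor extends life from the gut, sequencing only neurons would miss its relevant targets, and I might mistake secondary neuronal changes for the mechanism.

So I must settle the tissue before spending the budget. This late expression is documented in only a few lines, and nobody has established that it causes a lifespan effect. I will introduce a fluorescent reporter into our strain and measure its silencing in neurons and gut at days 5 and 10, alongside unrescued worms and with autofluorescence subtracted. I will also run lifespans in *rde-1* mutants rescued with *nhx-2p::rde-1*, verifying intestinal knockdown of the factor.

If silencing stays neuronal and gut knockdown leaves survival unchanged, I will submit neuronal samples. If gut knockdown shortens life comparably, or the answer is still open at the deadline, I will divide the run between both tissues.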